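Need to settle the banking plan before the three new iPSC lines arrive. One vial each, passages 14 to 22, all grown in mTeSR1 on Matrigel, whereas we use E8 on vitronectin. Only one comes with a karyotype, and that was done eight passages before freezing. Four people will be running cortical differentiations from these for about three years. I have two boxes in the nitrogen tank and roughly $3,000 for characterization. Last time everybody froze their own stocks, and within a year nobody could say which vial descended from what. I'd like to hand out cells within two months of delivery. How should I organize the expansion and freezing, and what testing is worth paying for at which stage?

Make a master and a working bank for each line, with one person responsible for all freezing. Thaw in quarantine into mTeSR1 on Matrigel, test for mycoplasma, and freeze three backup vials at the first split. Then adapt to E8 on vitronectin over two or three passages, keeping a well in the original conditions until they settle.

Freeze 10 master vials around week four, then thaw one and expand it into 35 working vials by week seven or eight. That totals 144 vials, fitting two 81-place boxes.

Spend mainly on the masters: G-banding, STR identity, a 20q11.21 copy number assay (karyotyping misses this common gain, which impairs neural differentiation), and in-house pluripotency flow. Allow roughly $700 per line, subject to quotes, and include the previously karyotyped one. Book now, since results can take weeks. Use the remainder for mycoplasma, STR and recurrent abnormality qPCR on the working banks. Skip trilineage assays, as your first cortical differentiation is more informative.

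Release cells after a test thaw and clean mycoplasma result, provisionally if karyotypes are pending. Thaw one shared working vial per line every two months, retire cultures after ten passages, and allow no personal stocks. Give every vial an ID, logged with its parent and passage, and require that ID in every experiment record.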